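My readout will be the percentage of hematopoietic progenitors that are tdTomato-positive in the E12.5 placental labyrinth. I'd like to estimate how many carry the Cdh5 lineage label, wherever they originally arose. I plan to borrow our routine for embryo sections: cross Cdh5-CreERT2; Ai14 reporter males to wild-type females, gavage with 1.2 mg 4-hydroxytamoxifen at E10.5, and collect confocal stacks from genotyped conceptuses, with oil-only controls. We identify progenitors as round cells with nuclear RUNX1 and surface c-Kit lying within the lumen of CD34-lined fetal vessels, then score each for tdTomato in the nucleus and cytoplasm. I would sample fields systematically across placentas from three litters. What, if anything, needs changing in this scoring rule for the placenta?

The first difference from embryo sections is that the labyrinth also contains maternal blood. Your mothers carry no reporter, so any maternal progenitor you counted would lower the percentage. However, maternal blood runs through trophoblast-lined spaces, and you require a CD34-lined fetal lumen, which excludes those cells. Trophoblast can express c-Kit, but the same requirement, together with round shape and nuclear RUNX1, excludes it too.

The label itself will appear in endothelium as well as its blood progeny, so a negative progenitor pressed against a bright vessel wall could look positive. Ai14 tdTomato fills the nucleus, though, and requiring nuclear signal in confocal stacks distinguishes a labelled cell from adjacent endothelium or attached fragments. Cell division will not dilute the label away, because the recombined reporter is inherited and continuously expressed. Two days allows ample time for fluorescence to develop, genotyping removes conceptuses that cannot label, and the oil controls measure recombination without drug.

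Labelled cells can also move. A progenitor in a placental vessel may have come from the yolk sac or aorta, which would undermine a claim of placental origin, but you are counting regardless of origin. Others may have switched off Cdh5 before the pulse or escaped recombination. They are correctly scored as negative, since your quantity is the fraction carrying the E10.5-induced label. Finally, progenitors may sit in clonal clusters, but systematic sampling across placentas from three litters guards against favouring bright patches.

Nothing in the scoring rule needs changing for the placenta, so go ahead as planned.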